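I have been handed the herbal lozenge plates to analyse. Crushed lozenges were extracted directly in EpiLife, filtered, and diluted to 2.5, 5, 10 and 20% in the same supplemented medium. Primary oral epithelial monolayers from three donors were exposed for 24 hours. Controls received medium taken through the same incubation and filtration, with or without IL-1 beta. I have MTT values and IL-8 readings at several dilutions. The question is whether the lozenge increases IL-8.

My first thought is about what entered the wells besides lozenge. When the carrier is artificial saliva, even a protein-free one, 5–20% can lift IL-8 in these monolayers by up to around 15-fold with no loss of viability. That size is uncertain and varies with recipe, cytokine and model, with 3D tissue showing no consistent IL-8 rise. With such a carrier I would need a blank titration to choose the vehicle, percentage and model.

Here, though, the lozenges went straight into the cells' own medium. No well contains saliva, and a higher dose brings in no foreign carrier. The processed medium is already the matched blank, so I can use the ordinary comparison.

1. I will check the ELISA standard curves, take a dilution that falls within range for each sample, and multiply back to get its concentration.

2. I will express MTT relative to the medium control and flag doses with substantial loss, since dying cells complicate the interpretation of cytokine release.

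3. I will confirm that IL-1 beta produced a clear increase for each donor. Without that, a flat lozenge curve would tell me little.

4. I will average replicate wells within each donor and divide IL-8 at each dose by that donor's unstimulated medium control.

5. I will examine the dose trend on log ratios, treating donors as the biological replicates, and plot all three separately so that any disagreement is visible.

6. I will report absolute concentrations, fold changes with their uncertainty, and viability, and state how the extract was made.

If IL-8 rises consistently at doses that leave the cells viable, I will conclude that the lozenge extract increases its release under these conditions. If it stays flat while the positive control responds, I will report no detectable increase over this range. The existing controls are sufficient, and I can start the analysis today.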